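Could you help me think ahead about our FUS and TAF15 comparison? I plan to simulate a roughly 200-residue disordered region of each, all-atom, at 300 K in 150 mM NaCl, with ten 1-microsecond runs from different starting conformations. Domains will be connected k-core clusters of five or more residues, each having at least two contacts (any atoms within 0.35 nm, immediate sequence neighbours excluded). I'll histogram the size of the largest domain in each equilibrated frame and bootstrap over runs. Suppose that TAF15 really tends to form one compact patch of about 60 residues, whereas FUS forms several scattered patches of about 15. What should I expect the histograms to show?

Two contacts per residue is a permissive criterion. Any closed loop of contacts survives in a 2-core, and a single contact between two patches joins them into one domain. Could the algorithm therefore report large domains where there is no large compact patch?

To erase your contrast, it would have to link about four FUS patches in most frames. A 0.35 nm cutoff requires atoms to be essentially touching, so scattered patches should join only intermittently. Contacts between residues two or three apart will add small clusters and pad the edges of real ones, but they should seldom run unbroken along an extended linker, and both proteins share that background. A compact 60-residue patch, meanwhile, has enough redundant contacts to survive pruning. The definition will shift the exact sizes, but it is unlikely to hide a fourfold difference.

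Expect the TAF15 histogram to have a broad peak at roughly 60 residues, with a shoulder at smaller sizes from frames where the patch loosens or splits. FUS should peak much lower, at roughly 15 to 25, because taking the largest of several patches favours the upper end of their range. Transient mergers will give it a tail towards 30 to 45 and occasionally beyond.

The tails will overlap, but TAF15 should sit clearly to the right. If most runs sample the behaviour you describe, the bootstrap interval for the difference in mean largest-domain size should exclude zero.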